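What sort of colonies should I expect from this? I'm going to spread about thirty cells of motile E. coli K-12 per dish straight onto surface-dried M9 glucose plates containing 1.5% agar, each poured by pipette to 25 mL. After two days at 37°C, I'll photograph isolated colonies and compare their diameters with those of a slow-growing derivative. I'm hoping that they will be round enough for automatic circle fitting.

Unequal agar depth is the usual concern when comparing sizes, but your fixed pouring volume takes care of that.

You are also relying on a firm gel to confine cells that can swim. Such reliance can fail when an intervening material gives them a different surface to move on. On a PVDF filter over the very same agar, K-12 forms asymmetric, variable colonies, which is why shape assays on filters use a ΔfliC parent.

That failure requires the intervening layer, however, and you are spreading straight onto the gel. Swimming through agar needs a much softer plate, around 0.3%, and K-12 doesn't swarm on dried 1.5% minimal agar. Your colonies will expand as dividing cells push one another outward.

Expect compact, approximately circular colonies that suit your software. Keep both strains as they are, photograph them at the same age, and fit the circles as planned.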